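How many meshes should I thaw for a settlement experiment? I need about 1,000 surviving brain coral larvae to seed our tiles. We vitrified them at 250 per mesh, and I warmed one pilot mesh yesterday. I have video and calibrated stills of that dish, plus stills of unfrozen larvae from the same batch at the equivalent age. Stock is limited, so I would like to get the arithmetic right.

Most people would divide 1,000 by the pilot's swimmer count. However, vitrification can apparently turn one larva into several small, normal-looking swimmers, leaving you short of whole animals.

Count only well-formed, directional swimmers, then compare their volumes with the unfrozen group's, taking volume as π × length² × width/6. If sizes match, divide as planned. If yours are much smaller, first multiply the count by mean swimmer volume over mean control volume. This unvalidated adjustment estimates tissue in whole-larva equivalents and cannot guarantee intact larvae. Small swimmers might still settle, so test that before committing your stock.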